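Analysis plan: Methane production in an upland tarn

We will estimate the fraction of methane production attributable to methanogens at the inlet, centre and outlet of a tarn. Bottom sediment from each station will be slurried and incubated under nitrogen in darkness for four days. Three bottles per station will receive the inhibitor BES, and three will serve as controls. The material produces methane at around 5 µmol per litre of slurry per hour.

The estimate will rest on the difference between control and BES rates. That difference can mislead in oxygenated surface water from mountain lakes, where 0.5 mM BES stimulates net production in approximately a third of incubations. Our bottles, however, contain anoxic sediment producing micromoles per litre per hour. Stimulation remains conceivable in sediment, but a few nanomoles per litre per hour would be about a thousandth of our signal. The conventional analysis is therefore appropriate, and it needs no additional assays.

1. We will convert chromatograph peak areas to methane using standards run on the same day. Headspace and dissolved methane will be summed for each bottle, with a correction for gas withdrawn at earlier samplings.

2. We will exclude bottles only for documented faults, such as a failed seal or oxygen entry. Every exclusion will be listed.

3. We will regress total methane on time for each bottle over the period of linear accumulation. The same window will be used for both treatments at a station, and slopes will be divided by sediment dry mass.

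4. We will calculate the methanogenic rate as the mean control slope minus the mean BES slope. Its standard error will be the square root of the sum of the two squared standard errors, with bottles as the replicates.

5. We will calculate the methanogens' fraction as that difference divided by the mean control slope, and propagate the uncertainty of both means. Production remaining under BES will be shown alongside it, since incomplete inhibition would make the fraction an underestimate.

6. We will compare stations with a linear model of bottle slopes containing station, treatment and their interaction. The interaction tests whether the inhibited rate differs among the three slurries.

For each station, we will report the BES-sensitive rate and fraction as the methanogens' contribution.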